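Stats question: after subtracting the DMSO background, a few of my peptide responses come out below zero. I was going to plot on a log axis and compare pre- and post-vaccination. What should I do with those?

Keep the negative values in the analysis and change how you display them. They are expected when a response is near zero and the DMSO well happens to read higher. Dropping them or setting them to zero biases the results upward, especially before vaccination.

- For the plot, use a symmetric log or arcsinh axis, with the linear region roughly spanning your background noise, and connect each subject's paired points. If you need a true log axis, draw values below a stated floor as open symbols at that floor, for display only.
- For the comparison, calculate post minus pre from the unaltered subtracted values. A Wilcoxon signed-rank test is a reasonable default, reported with the typical change and its confidence interval.
- Avoid fold changes, which become unstable or meaningless with baselines near or below zero. Adding a constant makes the answer depend on the constant you choose.
- For responder rates, apply one rule at both visits. With flow data, a common choice is a one-sided Fisher's exact test on peptide versus DMSO counts, adjusted for the number of peptides.

Do inspect any strongly negative value, since one bad DMSO well affects every peptide for that sample. Running DMSO in duplicate or triplicate next time will tighten all your estimates.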